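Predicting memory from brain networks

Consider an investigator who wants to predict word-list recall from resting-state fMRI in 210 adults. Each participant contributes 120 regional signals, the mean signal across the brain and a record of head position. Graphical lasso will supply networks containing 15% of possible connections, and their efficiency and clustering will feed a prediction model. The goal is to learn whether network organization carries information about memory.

The 15% density matters here. Between about 5% and 25%, graphical lasso metrics track head motion, a dependence that fades only in denser graphs. The model could therefore learn who moves.

Before estimating networks, regress every regional signal on the brain-wide mean, with an intercept, and retain the residuals. This weakens motion dependence, whereas entering the mean as node 121 offers essentially no benefit, despite the conditioning in partial correlation.

Because support is narrow and regression can distort real differences, build features with and without it, and correlate both sets with mean framewise displacement before training.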